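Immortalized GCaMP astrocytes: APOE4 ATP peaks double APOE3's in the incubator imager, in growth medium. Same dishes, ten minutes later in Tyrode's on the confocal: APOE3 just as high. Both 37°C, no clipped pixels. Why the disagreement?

My best bet is that Tyrode's removed the serum. In immortalized APOE3 astrocytes, losing serum can boost calcium entry and store release within five minutes, lifting ATP peaks to APOE4 levels while APOE4 barely changes. Lipoproteins are the likely cause, though this may not hold in every pair of lines. Serum also degrades ATP, and calcium, glucose and pH may differ too.

Next is sampling. If the incubator imager takes a frame only every several seconds, it could miss a briefer APOE3 peak. Downsample your confocal traces to that rate and see whether the gap appears. Subtract background in both datasets as well, because medium fluorescence depresses ΔF/F0 more in the dimmer line.

The confocal run was also a second ATP exposure, if you stimulated both times, and the stronger responders may have desensitized more. Finally, GCaMP can saturate without clipping any pixels, so both lines could be at its ceiling. Ionomycin at the end should push the signal clearly above the ATP peak. If it doesn't, lower the ATP.

To settle it, run previously unstimulated sister dishes on the confocal in growth medium, Tyrode's and Tyrode's with 10% FBS, with identical ATP delivery and settling times. Return some from Tyrode's to serum for five minutes, which should restore the gap. If it follows serum, keep 10% FBS in the bath and freshly made ATP solution, and treat withdrawal as a separate condition. Lipoprotein-deficient serum will test whether lipoproteins are responsible. If the gap appears in none, repeat the comparison on the imager.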